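A yeast geneticist would naturally assume that longer exposure to a polymerase gives a fairer test of whether silenced DNA is accessible. In fact, silencing holds well for a couple of hours and then leaks, possibly as the enzyme exploits fleeting openings. Prolonged induction hides most of the protection.

More generally, a late reading includes everything that has since undone the effect of interest. We look for this when users submit plans such as this one.

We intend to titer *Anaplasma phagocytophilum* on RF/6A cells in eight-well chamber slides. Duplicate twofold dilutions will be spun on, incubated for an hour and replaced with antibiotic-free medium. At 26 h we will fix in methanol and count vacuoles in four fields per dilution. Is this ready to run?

This plan also lets the system run unobserved long enough to change the answer. The initial number of vacuoles corresponds to the early silencing, and their gradual emptying to the leak, although the mechanisms are unrelated. The titer will come out too low, however well the duplicates agree.

One addition is needed. Release from RF/6A cells starts at about 18 h, removing primary vacuoles and seeding secondary ones, for a net shortfall of about fourfold at 26 h. Shortening the assay, as in yeast, might work but is unvalidated. Instead, bring every well to 105 µM chloramphenicol (34 µg/ml) at 16 h and maintain it until fixation at 24–26 h. Check that counts halve with each dilution and that clusters of single-bacterium vacuoles are absent.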